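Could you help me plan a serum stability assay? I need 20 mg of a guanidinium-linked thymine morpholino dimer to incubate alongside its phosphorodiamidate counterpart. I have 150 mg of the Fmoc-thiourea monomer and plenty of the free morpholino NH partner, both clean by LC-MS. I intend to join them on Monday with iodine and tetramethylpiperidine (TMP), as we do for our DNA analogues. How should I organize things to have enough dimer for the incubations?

Change the base before Monday, because your supply depends on it. Although bulky, TMP is a secondary amine and competes with the morpholino NH for the carbodiimide intermediate, making its adducts your major side products. Use N-ethylmorpholine, which is tertiary and forms no stable adduct. Be generous, since a large excess raises the yield and leaves Fmoc intact.

In dry dichloromethane, combine amine (1.1 equivalents), iodine (1.2), N-ethylmorpholine (10–20) and finally thiourea (1.0). These amounts are starting points, so run a small portion, confirm the product mass, and size the assay batch from that yield.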